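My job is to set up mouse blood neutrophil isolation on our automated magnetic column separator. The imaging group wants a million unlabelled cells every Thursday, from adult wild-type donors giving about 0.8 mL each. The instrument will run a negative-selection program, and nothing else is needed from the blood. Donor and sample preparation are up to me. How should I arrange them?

The machine throws things away by a rule, and any wanted item attached to something unwanted may meet that rule. I remember a related trap in genome assembly, where software keeps only the stretches of one parental copy that align with the other. Real sequence at the ends vanishes without an error message.

My column will hold whatever the antibody cocktail tags, along with anything stuck to it. Mouse neutrophils often have platelets stuck to them, which lowers negative-selection recovery, probably by just this route. I could end up using extra mice to replace cells sitting in the column. I don't know that our instrument behaves this way, so I'll count Ly6G and CD41 double-positive events in the input, product and retained fraction.

If they are being lost, a slow spin won't rescue them, since it only clears free platelets. I need the platelets gone before bleeding, which on sparse evidence might double or triple the yield. Once approved, I'll inject anti-GPIbα intravenously on Wednesday afternoon, at about 2 µg/g, with isotype controls. On Thursday I'll confirm that platelets are down by over 90%, then compare recovery, CD62L and CD11b before making it routine.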